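When is it safe to identify cells by what is left over? In mouse hearts shortly after infarction, a fluorescent reporter misses most fibroblasts that already contain the activation protein αSMA, probably because fluorescence trails the protein. The supposedly negative fraction is therefore rich in activated cells.

In developing cortex, neurons left unlabelled by a tracer for descending axons are often assigned to the class projecting within the forebrain. Small injections miss the earliest-born neurons, however, and so misclassify them. In each case, a method's omissions pass for a biological category.

Consider a worked case.

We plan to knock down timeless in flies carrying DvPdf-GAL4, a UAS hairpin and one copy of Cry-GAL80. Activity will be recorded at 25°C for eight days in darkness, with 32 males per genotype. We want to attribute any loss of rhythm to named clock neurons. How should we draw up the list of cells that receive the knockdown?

This list is also a remainder. Crossing off every CRY-containing neuron would trust GAL80 as the others trust the reporter and tracer, and any cell it missed would have its contribution assigned elsewhere. Unlike the heart reporter, though, this tool probably falls short in amount, so waiting is no assured remedy.

Build the list from images. Put UAS-GFP into the same combination, keeping the copy number, and compare siblings lacking GAL80. Identify cells with PDF and CRY antibodies, and score fibres too, since one missing cell body is easily overlooked. Expect the fifth small ventrolateral neuron (s-LNv) and the CRY-positive dorsolateral neuron (LNd) to lose GFP. The four PDF-positive s-LNvs keep it despite containing CRY, as apparently do about three CRY-negative LNds. List the targets as PDF neurons plus CRY-negative LNds, and allow that lost rhythms could arise in either.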